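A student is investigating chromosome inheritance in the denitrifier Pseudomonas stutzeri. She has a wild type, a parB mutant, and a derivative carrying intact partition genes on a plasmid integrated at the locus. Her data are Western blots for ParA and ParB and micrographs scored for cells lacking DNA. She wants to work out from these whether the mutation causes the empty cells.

An empty cell records one failed division, whereas a band averages protein over millions of cells. Partitioning depends on balance and timing within each cell, so equal averages need not give equal failure rates.

An integrant also retains vector, duplicated sequence and the mutant allele. Its failure could therefore reflect either this arrangement or an unrelated mutation. Indeed, P. aeruginosa parB integrants can keep their segregation and motility defects despite normal-looking ParA and ParB. Imbalance is an unproven explanation, and P. stutzeri may differ.

To separate the possibilities, remove the arrangement while keeping the background. The primary test is thus complete allelic exchange. Include sacB, select the second crossover, and verify a single wild-type locus by PCR and sequencing. Compare all four strains in the same medium and phase, since both affect the counts.

If empty cells have frequency p, the chance of seeing none among N is about exp(−Np). Setting this to 0.05 gives an upper bound of 3/N. Count at least 5,000, where zero means below about 0.06%. Recovery assigns the defect to the replaced region.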